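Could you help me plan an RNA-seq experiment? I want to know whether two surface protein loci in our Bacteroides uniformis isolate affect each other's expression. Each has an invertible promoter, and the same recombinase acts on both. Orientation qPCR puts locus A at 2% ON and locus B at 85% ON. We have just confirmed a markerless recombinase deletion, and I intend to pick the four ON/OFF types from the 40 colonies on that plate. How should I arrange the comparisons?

Your comparisons need all four strains, and that plate probably lacks some. Assuming independence, A-ON/B-OFF occurs at 0.02 × 0.15 = 0.003. Finding it with 95% probability takes ln(0.05)/ln(0.997), or about 1,000 independent deletants. Build the panel this way before booking sequencing.

1. Give your confirmed mutant the recombinase, expressed from a replicating shuttle plasmid, and maintain selection.
2. Check by orientation PCR, against parent and wild type, that both states of each promoter are plentiful. Plasmid expression can erase the skew, but support comes from just one system. Extend growth or adjust expression if necessary.
3. Passage several cultures without antibiotic and type the sensitive colonies. Make any persistently missing combination by allelic exchange.
4. Verify loss of plasmid and gene, and stability after passage. Sequence the switches, because differing inverted repeat numbers could confound expression.

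Then sequence RNA from three independent isolates per combination. Compare A transcripts between A-ON/B-OFF and A-ON/B-ON, and make the reciprocal comparison for B. An ON promoter's output may depend strongly on the other locus.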